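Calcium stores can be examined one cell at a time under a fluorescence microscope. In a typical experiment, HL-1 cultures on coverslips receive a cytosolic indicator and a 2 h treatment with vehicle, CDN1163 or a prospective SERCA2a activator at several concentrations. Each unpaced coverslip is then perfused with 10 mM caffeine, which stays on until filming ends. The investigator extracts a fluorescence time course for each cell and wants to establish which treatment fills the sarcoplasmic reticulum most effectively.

Each time course must be read for both its height and its rate of fall. While caffeine holds RyR2 open, the height reflects stored calcium, and the fall mainly reflects export by the Na⁺/Ca²⁺ exchanger (NCX). A SERCA activator can therefore raise the peak while half-decay remains a few seconds.

CDN1163 raises the peak too, but high doses can prolong half-decay tenfold or more. This enlarges integrated and late fluorescence and may add an unknown amount to the peak. Defining its response as 100% can consequently undervalue more selective compounds. Proceed as follows.

1. Film the highest CDN1163 dose first to choose the movie length, allowing two to three minutes. The slowing is documented under only narrow conditions, so this also establishes its size on your microscope.
2. Acquire 10 s of baseline and keep frames no more than 2 s apart. Maintain caffeine throughout, because SERCA contributes to decay after washout.
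3. Subtract background and find each cell's ΔF, its peak minus its baseline. Express this as 100 × ΔF / mean ΔF of vehicle coverslips from the same session. About 150% can be a useful effect.
4. Measure the interval from the peak to baseline + ΔF/2. If the movie ends first, record a lower bound.
5. Summarize by coverslip and plot both quantities against dose. Rising CDN1163 amplitudes confirm that the cultures respond.
6. Mark strongly slowed doses as confounded. Twice the vehicle half-decay is a sensible but unvalidated threshold, to be adjusted for replicate variation.
7. Rank the remaining data by maximal amplitude and EC₅₀. Omit EC₅₀ where there is no plateau, and describe bell-shaped curves separately.
8. Confirm hits by measuring thapsigargin-sensitive, NADH-coupled ATPase activity in cardiac microsomes, where potency and order may differ.

A long tail suggests reduced NCX activity, but a claim of inhibition requires measuring the exchanger directly.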